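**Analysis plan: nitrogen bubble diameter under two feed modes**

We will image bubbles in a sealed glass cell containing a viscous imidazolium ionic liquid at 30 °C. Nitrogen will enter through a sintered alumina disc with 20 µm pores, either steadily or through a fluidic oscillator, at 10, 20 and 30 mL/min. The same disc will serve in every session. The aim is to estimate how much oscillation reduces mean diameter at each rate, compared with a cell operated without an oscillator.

Steady-flow diameters in this system depend on what came before them: after oscillation they can be about a third below their earlier value. Alternating modes, or conditioning the disc with the oscillator, can thus cut the measured difference by half or more. We will therefore distinguish initial steady flow (S1), oscillatory flow (O) and subsequent steady flow (S2).

**Collection.** Sessions will begin with a clean, dry disc that is shielded from oscillation during setup. We will record S1 at all three rates, each after diameter has stabilized, before starting the oscillator. O will follow at the same rates, matched at the cell outlet. S2 will come last, again at matched rates, with the time since switching attached to each reading.

**Estimate.** For each session and rate, the percentage reduction in mean diameter will be 100 × (S1 − O)/S1. We will report its average and spread across sessions. S2 will be shown alongside and never pooled with S1.

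**Replication.** Between sessions, the system will be drained, cleaned and dried completely. The next session will proceed only when the original S1 is reproduced within its ordinary scatter. A timed rest will not substitute, since recovery might take around half an hour or might require cleaning or drying.

**Drift.** A low S2 will not be taken as proof of any mechanism. Liquid drawn into pores by reverse pulses, gradual wetting unrelated to pulses, and residual fine bubbles are all candidates. Because our fixed order could confuse time with mode, we will first run a clean, dry disc steadily for a full session's duration and let any drift level off. We will then oscillate, resume steady flow, and follow newly detached bubbles for an hour. If they match S1 while bulk bubbles remain small, letting the liquid clear will suffice.

**Decision rule.** Interleaving will be permitted only after a demonstrated return to S1, with that delay allowed each time. Otherwise, only steady readings taken before oscillation will enter the main estimate.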